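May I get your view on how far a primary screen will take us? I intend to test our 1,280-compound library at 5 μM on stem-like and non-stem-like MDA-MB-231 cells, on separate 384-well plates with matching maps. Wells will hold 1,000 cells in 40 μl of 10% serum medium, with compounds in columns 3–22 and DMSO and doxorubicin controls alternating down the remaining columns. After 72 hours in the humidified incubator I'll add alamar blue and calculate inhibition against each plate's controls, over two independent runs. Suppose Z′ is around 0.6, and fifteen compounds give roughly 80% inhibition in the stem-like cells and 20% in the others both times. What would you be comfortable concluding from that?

I'm thinking about what this kind of screen takes for granted, since it works best with uniform wells and stable lines growing at similar rates. Over 72 hours, edge wells can evaporate faster, and compounds in rows A and P are exposed. But the matching maps put each compound in the same position for both populations, so shared effects largely cancel. The controls occupy the outer columns, and a Z′ of 0.6 suggests modest variation there. Position would have to create a 60-point gap in just one population, twice, while sparing neighbouring wells. That seems unlikely, though I'd glance at the hit map.

These populations also needn't stay distinct in serum or divide equally fast. Convergence would tend to shrink the gap. For pure growth arrest to explain it, one population would need roughly 2.3 doublings while the other managed about 0.3, an extreme difference that should be obvious in the vehicle wells.

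I'd be comfortable calling these fifteen reproducible primary hits that preferentially reduce the viability signal of the stem-like MDA-MB-231 population at 5 μM over 72 hours, and I'd take them all forward. Alamar blue measures reducing activity, so I wouldn't yet claim selective killing, loss of self-renewal or a particular potency ratio. Those need paired dose-response curves with fresh compound, direct cell counts and a sphere-formation assay.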